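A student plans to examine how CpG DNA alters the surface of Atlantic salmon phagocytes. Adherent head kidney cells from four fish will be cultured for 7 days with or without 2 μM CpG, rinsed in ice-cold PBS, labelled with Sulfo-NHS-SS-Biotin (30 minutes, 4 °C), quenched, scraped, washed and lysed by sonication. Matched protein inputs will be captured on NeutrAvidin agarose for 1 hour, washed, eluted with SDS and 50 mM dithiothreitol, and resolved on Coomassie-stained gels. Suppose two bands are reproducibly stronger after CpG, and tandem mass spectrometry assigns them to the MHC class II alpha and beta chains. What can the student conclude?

I first wonder whether the captured material really represents the surface. The sulfonated reagent crosses intact membranes poorly, but it will enter dead cells, and agarose binds some protein nonspecifically. Here, though, rinsing removes most dead cells, and quenching comes before scraping and sonication expose the interior. If CpG simply increased leakiness, I would expect many stronger bands, particularly actin and other abundant proteins. A selective gain in both partners of a known surface heterodimer fits that poorly.

Next I consider the cold. Salmon cells function at low temperatures, so I cannot assume that 4 °C stops endocytosis as it does in mammalian cells. Some reagent could reach endosomes containing MHC class II. Still, uptake over 30 minutes should be slow, the reagent is being hydrolysed and consumed, and protein internalised after labelling was on the surface anyway. I doubt that this small internal contribution could create a difference visible with Coomassie.

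Sonication also deserves a thought, because without enough detergent it leaves membrane fragments that carry unlabelled neighbours onto the beads. Those would mostly be plasma membrane, however, so they should not overturn the reading. The remaining reagents behave as intended, provided the lysis buffer has no reductant. Dithiothreitol cleaves the linker at elution, and any NeutrAvidin monomer released by SDS runs near 15 kDa, below the roughly 25–35 kDa MHC chains.

I think the student can conclude that seven days of CpG increases surface MHC class II, per unit of cell protein, in these adherent cultures, consistent with a more mature antigen-presenting phenotype. The experiment does not distinguish increased synthesis from redistribution, or more molecules per cell from a larger share of MHC-rich cells. A no-biotin control and an actin blot would confirm the fraction's purity, and flow cytometry would show which cells changed.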